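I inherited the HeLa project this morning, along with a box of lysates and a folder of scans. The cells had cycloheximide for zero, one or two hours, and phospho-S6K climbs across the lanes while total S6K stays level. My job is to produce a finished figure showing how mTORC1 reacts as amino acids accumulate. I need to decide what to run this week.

Ordinarily I would just add replicates, but each would repeat the same ambiguity. Stopping translation also drains NPRL2, which GATOR1 needs to restrain mTORC1. Its half-life is about a quarter of an hour, at least when tagged and overexpressed. Ours might be more durable, but I cannot credit these bands to amino acids alone.

I'll withdraw amino acids for 50 minutes, return them for 10 without drug, and compare phospho-T389 over total S6K with mock-treated starved dishes. If the old panel stays, I'll need NPRL2, amino acids and phosphorylation measured over the first half hour.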